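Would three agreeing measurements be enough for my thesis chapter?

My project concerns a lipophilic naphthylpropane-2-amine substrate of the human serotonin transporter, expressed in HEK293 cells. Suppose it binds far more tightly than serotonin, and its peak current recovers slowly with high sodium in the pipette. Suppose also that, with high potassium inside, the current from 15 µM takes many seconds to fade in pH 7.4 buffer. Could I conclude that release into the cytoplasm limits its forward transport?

Not yet. Affinity and recovery with high internal sodium don't establish what limits transport with potassium inside. That leaves your washout, which cannot distinguish a molecule that stays bound from molecules that keep rebinding. With this class, rebinding can account for the whole apparent difference from serotonin.

The decisive experiment is to replace the substrate directly with a saturating blocker. I would work in this order.

1. See what your own setup does, since results aren't uniform between labs. At pH 7.4, give your amine and serotonin at nearly saturating concentrations and tenfold more. Wash into buffer, then repeat into fast, saturating blocker.

2. If the current shrinks at the higher concentration or rebounds on washing, try external pH 5.5. Replace 10 mM HEPES with 10 mM MES and hold the pipette at pH 7.2. Expect larger currents and a saturating curve, although Km can about double and some rebound may survive. Acid probably keeps neutral amine from entering the cell, but that explanation isn't settled.

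3. Record serotonin at both pH values. Use acid only if it helps your compound and preserves that reference response.

4. With high internal potassium, apply a low, nearly saturating amine concentration, such as 1.5 µM. Switch straight into 100 µM cocaine at pH 5.5, completing exchange within 100 ms. Do this even if the curve now looks perfect, because acid alone leaves rebinding in place.

5. Put serotonin through the same switch. Fit both traces with I(t) = A exp(−t/τ) + C and compare 1/τ, listing the ionic conditions for each rate.

6. Repeat at your 15 µM, where decay can remain somewhat slower even in cocaine.

A tail that persists despite low concentration, low pH and verified fast block supports slow release or a slow conformational step. If the decay instead matches serotonin's, report a lower bound on the inward-facing off-rate and leave the rate-limiting claim out of your chapter.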